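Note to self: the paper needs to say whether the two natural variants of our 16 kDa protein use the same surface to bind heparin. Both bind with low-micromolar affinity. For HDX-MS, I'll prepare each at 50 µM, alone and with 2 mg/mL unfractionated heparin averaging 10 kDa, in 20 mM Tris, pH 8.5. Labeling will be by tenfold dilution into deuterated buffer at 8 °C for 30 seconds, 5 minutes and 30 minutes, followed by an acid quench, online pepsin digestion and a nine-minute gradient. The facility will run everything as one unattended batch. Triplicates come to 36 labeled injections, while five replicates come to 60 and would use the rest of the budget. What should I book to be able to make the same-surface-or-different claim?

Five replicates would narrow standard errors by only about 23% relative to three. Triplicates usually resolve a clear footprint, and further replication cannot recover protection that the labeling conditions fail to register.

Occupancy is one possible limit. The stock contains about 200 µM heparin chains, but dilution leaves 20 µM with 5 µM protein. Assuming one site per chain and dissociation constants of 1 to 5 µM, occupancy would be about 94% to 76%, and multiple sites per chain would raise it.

High occupancy is useful, however, only if the bound state has one defined interface. That assumption is untested. A 10 kDa heparin chain has over thirty sugar units, enough to hold several small proteins or touch more than one face of the same protein. Excess chains might spread the proteins out, or might offer each protein additional contacts, and the affinity does not say which.

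The outcome is a matter of observation rather than deduction. Saturating with long heparin can suppress exchange almost everywhere and make peptides disappear, leaving no surfaces to compare. Keeping protein in excess sacrifices occupancy but can preserve a local signal at early times. Other laboratories have had mixed results, so neither the cause nor the best ratio should be taken as general.

The booking should therefore start with a separate labeled titration. Prepare both variants at 50 µM, free and with 0.1 or 0.25 mg/mL heparin, corresponding to five or two proteins per chain. Label duplicates for 30 seconds and inspect uptake and coverage across these 12 injections. Reduce heparin if protection is global, and raise it gradually if protection is absent. Release the 36 injection triplicate batch only at a ratio where both variants give localized footprints, since only those can support a claim about surfaces.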